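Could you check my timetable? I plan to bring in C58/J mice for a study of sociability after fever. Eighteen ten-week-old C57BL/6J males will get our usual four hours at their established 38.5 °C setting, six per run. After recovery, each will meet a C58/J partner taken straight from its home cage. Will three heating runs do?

A new strain raises the question of whether an old calibration is being stretched, since factors measured in one class can fail in another. For unknown reasons, an allergen test's correction for egg-rich biscuits understates the egg in trace samples.

In heating work, that failure requires a different kind of animal inside the chamber. C58/J mice would exceed 40 °C at your setting, and need air about 5 °C cooler to hold 39.5 °C.

Yours never go in, though. Every heated mouse belongs to the strain for which the setting was established. Book three runs of six at 38.5 °C, cool the mice gradually as usual, and introduce the partners once they are back at baseline.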